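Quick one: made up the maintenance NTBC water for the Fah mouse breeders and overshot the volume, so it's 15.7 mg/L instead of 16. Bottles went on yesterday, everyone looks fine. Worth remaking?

No, leave the bottles on. At 15.7 mg/L you're only about 2% under target, which is much less than the normal variation in how much a mouse drinks from day to day. Many Fah colonies are maintained on around 7.5 to 8 mg/L, so you have a comfortable margin, and this batch is fine for pregnant and nursing females too.

There's no need to top it up or do any extra monitoring. Just note the actual concentration in the prep record, change the bottles on the usual day and make the next batch at 16 mg/L.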